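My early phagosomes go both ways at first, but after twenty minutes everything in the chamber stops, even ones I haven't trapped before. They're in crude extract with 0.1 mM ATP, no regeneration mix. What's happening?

You're almost certainly running out of ATP. Crude extract is full of ATPases that can exhaust 0.1 mM within minutes, and the accumulating ADP inhibits both kinesin and dynein. Since untouched phagosomes stop too, trap damage doesn't fit.

Use 1 to 2 mM MgATP with 10 to 20 mM creatine phosphate and 0.1 mg/ml creatine kinase, added just before loading. If you chose low ATP deliberately to slow stepping, keep it at 0.1 mM and let the regeneration mix hold it there. Use a neutralised ATP stock and fresh kinase, which tolerates repeated thawing poorly.

To confirm, let a chamber stop, then flow in extract that has sat at room temperature equally long, freshly spiked with 2 mM MgATP. Movement should return within a minute or two. Starved phagosomes should also be locked onto the microtubules when you tug them with the trap.

If ATP doesn't rescue them, check that the microtubules are still there, and include 10 to 20 µM taxol in the extract. If the tracks are fine but phagosomes are stuck to bare glass, block with 1 mg/ml casein. Otherwise the motors are probably deteriorating, so add protease inhibitors and 1 mM DTT, keep the extract on ice, and use a fresh, sealed chamber every fifteen minutes.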